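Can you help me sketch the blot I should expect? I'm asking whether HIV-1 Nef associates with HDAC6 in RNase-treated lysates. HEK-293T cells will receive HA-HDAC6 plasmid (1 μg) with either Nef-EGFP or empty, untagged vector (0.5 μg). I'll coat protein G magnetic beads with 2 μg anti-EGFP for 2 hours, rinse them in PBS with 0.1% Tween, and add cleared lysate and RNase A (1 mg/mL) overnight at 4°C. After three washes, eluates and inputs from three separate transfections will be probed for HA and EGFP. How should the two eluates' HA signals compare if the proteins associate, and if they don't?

I'll follow HA-HDAC6 from the cells to the eluate. It first has to be expressed and survive clearing. If Nef lowers its abundance, the two lysates will start unequal, but the inputs will reveal that, and only severe depletion would hide an association.

Next it meets the beads overnight, where it could stick to the matrix, antibody or EGFP. The empty-vector sample gets the same coated beads, so it measures the first two routes. It doesn't cover EGFP, but that tag is usually fairly inert, and I wouldn't expect it to retain enough HDAC6 through three washes to give strong enrichment. An EGFP-only lane would confirm a positive. Meanwhile, RNase should remove accessible RNA bridges while leaving protein contacts intact.

Elution also releases antibody, whose roughly 50 kDa heavy chain runs near Nef-EGFP at roughly 55 kDa. That could obscure my check on bait recovery, so I'd use a light-chain-specific secondary. It won't obscure HDAC6, at roughly 130 to 160 kDa.

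I'd therefore sketch HA in both inputs, with Nef-EGFP only in its own input and eluate. If the proteins associate, the Nef-EGFP eluate should show a clearly stronger HA band, relative to input, than the blank or faint empty-vector eluate. If they don't, both eluates should show similarly faint or absent HA despite good Nef-EGFP recovery. Enrichment would support an RNase-resistant association, either direct or through other proteins.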